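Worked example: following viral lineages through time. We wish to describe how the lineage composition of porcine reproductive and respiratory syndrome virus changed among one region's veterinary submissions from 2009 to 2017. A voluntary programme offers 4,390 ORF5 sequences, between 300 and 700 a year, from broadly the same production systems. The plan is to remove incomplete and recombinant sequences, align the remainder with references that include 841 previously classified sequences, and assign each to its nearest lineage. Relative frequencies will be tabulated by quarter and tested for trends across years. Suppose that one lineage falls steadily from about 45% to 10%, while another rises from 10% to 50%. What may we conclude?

Let's start with what we are counting: each lineage's share of the sequences submitted. With 300 to 700 sequences a year, ordinary sampling error on an annual share is roughly two or three percentage points. Clustering within farms will widen that, but our changes are 35 and 40 points, so we need to ask whether anything systematic could be that large.

First, the programme is voluntary, so we might be watching a change in who submits or which cases get sequenced. One heavily sampled outbreak could distort a quarter, and more vaccination could add vaccine-like sequences to a lineage. But we have broadly the same production systems and a steady change over nine years. To create the whole pattern, submission habits would have to shift the ratio between these lineages more than twentyfold. That is unlikely, and we can check by splitting the trends by system and flagging near-identical vaccine matches.

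Second, could our sequence processing create the trend? Nearest-lineage assignment can force an unfamiliar virus into an existing group, and removing recombinants could take more from one lineage than another. However, the major ORF5 lineages typically differ by roughly 10% or more, and 841 references should anchor them well. We would need to misassign or discard a large fraction of the data, increasingly with time, whereas we expect only a small number of ambiguous cases.

So we may conclude that the ORF5 lineage composition of these submissions changed substantially, with the rising lineage overtaking the formerly common one. That probably reflects real turnover in the participating systems. Because we measured shares, we have not established how absolute incidence changed, or whether immunity, transmissibility or pig movements drove it. The description we set out to make is well supported.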